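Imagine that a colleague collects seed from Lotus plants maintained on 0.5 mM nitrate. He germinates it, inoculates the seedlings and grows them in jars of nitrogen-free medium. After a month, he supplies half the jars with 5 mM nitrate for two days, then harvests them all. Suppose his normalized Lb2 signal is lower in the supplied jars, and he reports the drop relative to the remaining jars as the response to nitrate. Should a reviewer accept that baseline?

Trace what the control plants themselves were fed. A baseline becomes misleading when its nodules receive nitrate, since in previously nitrate-free Lotus a two-day exposure to just 0.5 mM can depress leghemoglobin transcripts and make stronger treatments look weaker.

Here that concentration went only to the parents, which is an appropriate way to raise seed. The control nodules developed in nitrogen-free medium, stayed in it, and were picked at the same age as the treated ones. His comparison already starts from zero nitrate, so accept the baseline as reported.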